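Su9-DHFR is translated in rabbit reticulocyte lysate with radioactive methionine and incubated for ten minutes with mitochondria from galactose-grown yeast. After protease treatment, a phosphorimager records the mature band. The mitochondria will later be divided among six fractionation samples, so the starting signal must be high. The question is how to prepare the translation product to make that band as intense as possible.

Consider where the counts come from. Before import plateaus, the protected signal is roughly

S ∝ N × r × c × p,

where N is the amount translated, r is the fraction recovered after preparation, c is the fraction remaining soluble and targetable, and p is the chance that such a molecule enters during the pulse.

Ammonium sulfate precipitation followed by 8 M urea aims to raise p by unfolding DHFR. However, precipitation lowers r. Strong presequences such as Su9 also appear to recruit lysate targeting factors, and removing these would lower c. Those losses can outweigh the gain. A weak presequence such as Atp5 probably has less help to lose, so it can benefit.

It follows that Su9-DHFR should stay in undiluted lysate and be mixed directly into prewarmed, energised mitochondria.

The mechanism is less certain for Su9 than for Oxa1, so compare equal portions of one translation, treated and untreated. Subtract the signal obtained without membrane potential and choose the larger S. Dividing by recovered input would cancel r and hide that loss.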